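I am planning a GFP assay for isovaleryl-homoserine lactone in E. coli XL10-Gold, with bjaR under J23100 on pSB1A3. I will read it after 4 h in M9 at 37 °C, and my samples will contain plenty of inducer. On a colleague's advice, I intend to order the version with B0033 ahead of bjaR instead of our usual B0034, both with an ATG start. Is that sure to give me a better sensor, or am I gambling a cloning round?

Yes, you can count on it, because yours is the very system in which the improvement is established. With B0034, the cells make enough BjaR to turn on GFP with no inducer present, and adding inducer lifts the signal only three- to fourfold. B0033 reduces BjaR production. Uninduced fluorescence drops about tenfold, fully induced fluorescence climbs about fourfold, and you get induction in the region of a hundredfold. The explanation for the brighter induced state remains open, but the effect does not depend on settling it.

The one thing that gets worse is sensitivity: the half-maximal response takes roughly four times more inducer. With plenty in your samples, you can afford that. Should you later need to measure traces, adding S107R to BjaR moves the half-maximal point about sixfold lower, to under 1 nM, while keeping the other gains.

Change only the site in front of bjaR, and keep both its ATG and the existing GFP translation signals. Go ahead and order the B0033 version.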